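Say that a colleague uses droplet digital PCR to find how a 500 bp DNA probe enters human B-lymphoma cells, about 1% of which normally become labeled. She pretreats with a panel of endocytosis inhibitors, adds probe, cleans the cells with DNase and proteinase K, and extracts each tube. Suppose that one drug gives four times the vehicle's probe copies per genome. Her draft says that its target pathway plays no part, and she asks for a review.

The figure that matters is the 1% of cells that normally take up probe. Her droplets count molecules from a pooled extract, so they lose track of individual cells just as qPCR does. Similar entry into a few percent of the other cells would conceal a total block.

Inhibitors can raise stripped signals in tumor populations like this, in some cases 5- to 30-fold, and different drugs do so in different cells. Her result therefore cannot exclude the pathway.

I would ask her to repeat the exposure with an impermeant dye present and examine treated and vehicle cells on a flow cytometer. Should much of the probe sit in dye-positive cells, the first things to try are less drug, a different inhibitor or sorting intact cells. Should little sit there, her fourfold increase still calls for stripping and imaging the dye-negative cells to see whether the probe is attached or inside.

Meanwhile, she should revise the draft to call this pathway untested, and claim only routes for which independent inhibitors give repeatable decreases.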